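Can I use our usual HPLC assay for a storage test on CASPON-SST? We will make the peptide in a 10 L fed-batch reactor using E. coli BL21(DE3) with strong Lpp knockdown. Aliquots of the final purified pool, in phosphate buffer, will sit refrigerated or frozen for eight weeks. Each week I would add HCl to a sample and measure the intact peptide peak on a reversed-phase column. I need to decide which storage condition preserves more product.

It would be a mistake to see the strain and reactor in your question and immediately reject the HPLC numbers. That would cost you an appropriate assay and add weeks of needless gel work.

The concern applies to supernatant from stirred-tank cultures with strong Lpp knockdown. There, HCl treatment followed by reversed-phase HPLC often detects almost none of the extracellular CASPON-SST, and the titer should come from SDS-PAGE of untreated material. You will be sampling a purified pool in buffer. HPLC remains the right tool for the purified peptide, including peptide that started out in such a reactor.

Measure replicate aliquots on day zero, then keep the acid addition and injection volume constant each week. Calibrate every session with freshly prepared standard, and use a separate frozen aliquot each time so that repeated thawing does not enter the comparison. Calculate percent remaining as 100 times the current intact peptide concentration divided by the day-zero concentration.

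Plot both HPLC time courses and adopt the storage condition that retains more intact peptide.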